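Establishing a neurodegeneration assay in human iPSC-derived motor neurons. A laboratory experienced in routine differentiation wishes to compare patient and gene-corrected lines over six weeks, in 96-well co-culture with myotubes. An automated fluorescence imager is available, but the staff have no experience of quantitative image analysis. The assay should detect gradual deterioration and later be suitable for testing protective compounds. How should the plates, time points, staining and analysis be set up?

I would image the same live wells repeatedly and use neurite area, relative to each well's baseline, as the main readout.

- Seed myoblasts in black, clear-bottomed plates, allow about a week for fusion, then add neurons, starting with a trial of 5,000 to 20,000 per well. Sparse labelling with lentiviral synapsin-driven GFP keeps neurites measurable.
- Fill the outer wells with PBS and randomise both lines across each plate, with six wells per condition. Use at least three independent differentiations as the replicates.
- Take a baseline at day 7, then image nine fixed fields at 10x twice weekly with constant settings.
- Fix sister plates at weeks 2, 4 and 6. Stain for beta-III tubulin, myosin heavy chain and acetylcholine receptors (alpha-bungarotoxin), and check ISL1 to confirm comparable motor neuron yields.
- Measure neurite area, fragmentation and soma counts with the imager's neurite module or CellProfiler, which needs no coding. Check the outlines on 20 images, then lock the settings.

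Pilot one plate for the full six weeks, because contracting myotubes often detach and mimic degeneration. A Matrigel overlay helps, and neuron monocultures are the fallback. Include vincristine as a damage control.

If the lines do not diverge, try withdrawing neurotrophic factors. Before testing compounds, confirm reproducible separation at one time point, with DMSO matched at 0.1%.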